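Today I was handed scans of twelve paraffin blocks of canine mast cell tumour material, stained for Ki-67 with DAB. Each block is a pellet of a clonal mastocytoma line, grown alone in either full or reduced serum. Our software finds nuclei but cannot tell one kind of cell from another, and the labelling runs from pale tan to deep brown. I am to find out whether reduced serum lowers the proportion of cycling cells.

An automated Ki-67 score pools every cell the software detects, so I need to know which cells are present. In inflamed mast cell tumour tissue, granulocytes with a nonspecific tint can push up both the percentage and the density of positives. There I would favour strongly stained nuclei per mm², as a probable but unproven way of enriching for tumour cells.

These pellets, though, come from one line grown alone. They contain no granulocytes or reactive stroma. A tan nucleus above background belongs to a tumour cell, and dropping it would lose real signal. Counts per area would also depend on how tightly each pellet packed.

I will therefore score them the ordinary way. I will outline the intact pellet, read DAB in each nuclear centre and set one threshold above the negative control's background. After checking overlays and counting a few fields by hand, I will calculate 100 × positive nuclei / total nuclei, pale positives included, and compare the serum conditions using independent cultures as replicates.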